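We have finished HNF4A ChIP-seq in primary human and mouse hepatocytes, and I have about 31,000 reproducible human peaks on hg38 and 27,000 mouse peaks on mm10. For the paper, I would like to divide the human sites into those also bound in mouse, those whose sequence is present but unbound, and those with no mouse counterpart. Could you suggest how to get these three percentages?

The usual approach is to run liftOver and count every failure as having no counterpart, which inflates your third group. Alignment pipelines anchor and filter matches differently, so each misses sequence that another finds. "Deleted" only means that the region is absent from those chains, and no threshold will bring it back. Use two sources instead.

1. Download the hg38-to-mm10 chains and an independently built multispecies alignment, such as Ensembl EPO for mammals. Avoid one assembled from the same chains, since it inherits their omissions. Convert coordinates wherever the assemblies differ.
2. Run liftOver on the human peaks with minMatch set to 0.1.
3. Query all the same peaks against EPO. Accept a peak if at least one base aligns to a mouse base rather than a gap.
4. Call a peak non-alignable only if both sources fail. That fraction is 1 − (A + B − C)/N, where A and B count each source's successes, C counts shared successes, and N counts all peaks.
5. Call an alignable peak conserved if its mapped region overlaps a mouse HNF4A peak. Otherwise, call it alignable but unbound.
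6. Tabulate the peaks placed by both sources, each alone, and neither. Do this even if the mapping rates match, because equal totals can hide different sets of peaks.
7. Confirm that shared placements agree, and inspect flanking gene order for some rescued peaks, since a union also collects false alignments. Repeat your comparisons with a stricter aligned-base requirement.

Your third group could shrink by something like half. The evidence for that size is thin, so measure it from your own table instead of applying a discount. Label the remainder "not alignable by either method." If you can only run liftOver, write "not mapped by liftOver" and explain that this probably overstates non-alignable sequence.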